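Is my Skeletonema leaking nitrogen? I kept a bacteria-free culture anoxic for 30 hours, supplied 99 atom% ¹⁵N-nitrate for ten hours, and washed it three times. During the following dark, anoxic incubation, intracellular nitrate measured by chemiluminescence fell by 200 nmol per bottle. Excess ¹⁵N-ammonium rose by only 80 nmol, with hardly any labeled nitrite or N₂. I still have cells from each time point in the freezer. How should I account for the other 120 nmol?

**Best answer:** Numbers like these arise when cells enter the loading step with some of their original nitrate still inside. The tracer mixes with it, the washes clean only the outside, and the cells then respire the mixture. Chemiluminescence records the loss of both isotopes, while your ammonium figure includes only the heavy one. Thirty hours does not guarantee an empty store, and this dilution can shrink apparent yields two- to threefold.

Your freezer should settle the matter.

1. Retrieve at least three replicates taken after washing, at the beginning of incubation. Freeze and thaw them several times, and correct for any nitrate in the residual wash water.

2. Determine both total and labeled nitrate on every extract. For the isotope assay, clear out nitrite first, use cadmium to reduce nitrate to nitrite, and add sulfamic acid to generate N₂ for isotope ratio mass spectrometry.

3. Work out f = labeled nitrate / total nitrate, separately for each loading batch.

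4. Calculate your ammonium yield as 80 / (f × 200), with the error in f propagated. Treat nitrite and gas likewise, counting one ¹⁵N per excess ²⁹N₂ and two per excess ³⁰N₂.

5. Total the corrected products before assigning anything to leakage.

If f were 0.45, for example, you would have made about 178 nmol of ammonium, an 89% yield. If it were 0.97, the gap would be real and worth investigating. Evidence on typical labeling is thin, so use your own measurement.

Also verify that ammonium accumulation tracks nitrate loss and that the corrected sum isn't significantly over 100%. A single f works provided the cells took up no outside nitrate during incubation. If you are unsure, analyze the later samples too.

Should the frozen cells prove unusable, state that the yield is at least about 40%, tabulate it over plausible f values, and name unlabeled ammonium as the first explanation to consider.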